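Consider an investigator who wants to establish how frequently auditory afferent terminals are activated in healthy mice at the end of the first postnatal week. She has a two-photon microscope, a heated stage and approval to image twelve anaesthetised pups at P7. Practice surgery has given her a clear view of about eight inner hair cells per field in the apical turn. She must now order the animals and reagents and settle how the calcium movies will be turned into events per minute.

Label the afferents transgenically, with Snap25-GCaMP6s or with NeuroD1-Cre driving Cre-dependent GCaMP6f. For baseline rates, adequate expression matters more than a recent indicator.

Injecting AAV9-syn-jGCaMP8f at P1–P2 saves breeding, but even at high titre it can lower the detected frequency about tenfold and leave about half of normal hair cells without visibly active terminals. The probable reason is that small, weakly expressing terminals emit too few photons for modest transients to clear the noise. Antibody staining cannot vouch for live brightness, and normalising to labelled terminals cannot restore lost events. Keep virus for large contrasts between identically injected groups, treating its rates as lower bounds.

When removing the apical bone, preserve the membranes sealing the cochlear duct, because tearing them enlarges and prolongs the supporting-cell waves that synchronise hair cells. Film each field for five minutes or longer, covering both the busier pillar terminals and the quieter modiolar ones.

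Replace frames blurred by breathing, correct sideways drift and interpolate the traces over the gaps. Outline terminals by applying a top-hat filter and Voronoi-Otsu labelling to the mean image. Allocate each to its nearest hair cell, using trace correlation where ownership is unclear.

Express fluorescence F relative to its baseline F0 as (F − F0)/F0. An event must exceed two standard deviations of the trace and last more than 200 ms at half maximum. Divide counts by minutes recorded. For a hair cell's rate, first pool its terminals and merge peaks within one second. Give the active fraction of visible terminals together with the recording length.

One plane usually shows about four terminals per cell, yielding one or two pooled events a minute. Much lower rates call for a plot of rate against baseline brightness and noise. Transients are not individual spikes, and transgenics can also miss some. Evidence for the viral shortfall and its cause is limited, so other vectors or longer expression may work, but should first be checked against a transgenic reference.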